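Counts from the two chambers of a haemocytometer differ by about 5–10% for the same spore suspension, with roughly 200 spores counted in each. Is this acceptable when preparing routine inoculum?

Yes, that is fine. With about 200 spores per chamber, random sampling alone gives each count a standard deviation of about 14 spores, or 7%, so a 5–10% difference is just what you should expect. Averaging the two gives a concentration good to roughly ±10% at 95% confidence, which is ample for routine inoculum.

To finish the preparation:

1. Average the chambers and work out the count per large 1 mm square. For a standard chamber 0.1 mm deep, multiply by 10,000 and by any dilution factor to get spores per mL.
2. Dilute to your working concentration, mixing just before you pipette because spores settle quickly.
3. Remix between groups of plants or leaves as you inoculate, so that the first and last get the same dose.

As a bench rule, recount only if the chambers differ by more than about 40 spores at this density, or if you see clumps, bubbles or uneven filling. Even good technique will exceed that gap about one time in twenty. If it happens often, vortex before each loading and add about 0.01% Tween 20, if your assay tolerates it.

Counting more gains little, since halving the error takes four times as many spores. When comparing strains or preps of different ages, that time is better spent checking germination.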